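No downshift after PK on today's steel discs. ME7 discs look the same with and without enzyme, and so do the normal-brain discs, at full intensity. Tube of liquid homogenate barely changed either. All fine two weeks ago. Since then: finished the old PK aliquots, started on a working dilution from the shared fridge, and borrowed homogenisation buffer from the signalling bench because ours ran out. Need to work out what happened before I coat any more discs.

The PK isn't cutting. Normal-brain PrP survived at full intensity and the liquid digest failed too, so I can leave the steel and coating alone. My first suspect is the shared working dilution, which could be old, self-digested or weaker than labelled. Close behind is the borrowed buffer, since signalling buffers often contain PMSF or AEBSF, both of which inhibit PK. Rinsing should remove most inhibitor from the discs, which favours bad enzyme, unless I also used that buffer for the digest.

I'll ask for the buffer recipe first, including any tablets added. EDTA alone wouldn't explain a failure this complete.

The quickest test is to cross the shared PK and freshly made PK with the borrowed buffer and a fresh batch of ours. BSA or casein will do as substrate, at my usual PK concentration for 30 minutes at 37°C, with no-enzyme lanes and a Coomassie gel for a same-day answer. Casein is the better choice because it digests so readily. If only the shared PK fails, it's the enzyme. If both enzymes fail only in borrowed buffer, it's the buffer. If only fresh PK in fresh buffer works, I replace both. If all four work, I'll suspect a dilution slip on the day, and if none does, I'll check the block temperature, buffer pH and PK stock.

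Before coating again, I want a liquid digest showing normal brain going blank and ME7 dropping to about 19–30 kDa. If the buffer is to blame, I'll make new homogenate without inhibitors. If tissue is short, I can try recovering the ME7 by pelleting the PrPSc and resuspending it in clean buffer, but only for controls, since that changes the soil. If it's just the enzyme, the homogenates and any undigested discs are still usable.

From now on I'll keep my own single-use PK aliquots at −20°C. On the repeat, blank normal-brain discs are the check that matters, because steel-bound PrPSc may not shift even with good enzyme.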